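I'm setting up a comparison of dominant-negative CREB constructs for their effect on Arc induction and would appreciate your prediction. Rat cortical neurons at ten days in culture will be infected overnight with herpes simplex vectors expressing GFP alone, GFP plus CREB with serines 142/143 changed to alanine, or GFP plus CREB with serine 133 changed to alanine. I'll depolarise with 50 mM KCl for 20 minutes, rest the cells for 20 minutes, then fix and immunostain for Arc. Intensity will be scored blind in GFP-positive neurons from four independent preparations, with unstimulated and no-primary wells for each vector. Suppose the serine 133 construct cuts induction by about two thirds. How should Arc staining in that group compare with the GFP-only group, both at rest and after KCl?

Let's imagine that we got this comparison wrong with every control looking clean, and work backwards to where that could happen.

One candidate is timing. We fix forty minutes after KCl goes on, which is early for Arc protein, and a no-primary well cannot tell us whether we measured new transcription or translation of existing message. If existing message supplied nearly all the rise, a CREB mutant could look inactive. But Arc is a short, rapidly induced gene whose protein can rise within that window, and a two-thirds reduction means our assay is sensitive to the construct. Timing could affect the size of the remaining response, but it does not undo the comparison.

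Another candidate is the baseline. Overnight infection or spontaneous firing could raise resting Arc, and the dominant negative could suppress some of that. We have unstimulated wells for every vector, though, so we would see it and measure each rise from its own starting point. In quiet cultures there should be little signal to lose.

Finally, the 142/143 mutant might disturb phosphorylation at serine 133, which none of these controls would reveal. That could matter when assigning a mechanism to that mutant, but it is in separate wells and cannot affect serine 133 alanine versus GFP alone.

So we expect resting Arc to be low and similar in the two groups, perhaps slightly lower with the mutant. After KCl, both should rise, with the serine 133 group gaining about a third as much as GFP alone. If we set resting intensity to 1 and, for illustration, GFP alone reaches 4, the mutant should reach about 2. Its stimulated staining is then half the control value, although induction has fallen by two thirds. We should see neurons clearly dimmer than stimulated GFP controls, but still brighter than their own unstimulated counterparts.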